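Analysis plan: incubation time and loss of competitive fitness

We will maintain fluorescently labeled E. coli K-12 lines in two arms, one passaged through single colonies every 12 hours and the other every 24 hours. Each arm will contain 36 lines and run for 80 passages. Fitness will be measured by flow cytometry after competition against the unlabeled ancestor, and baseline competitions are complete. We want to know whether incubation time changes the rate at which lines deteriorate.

Cells in different parts of a colony live under different conditions. The rim is thought to reward rapid growth and the starved interior stress survival, so sampling one location repeatedly imposes selection even when colonies are chosen randomly. Center sampling tends to produce slower, more tolerant lines than edge sampling. Because our arms differ in colony age, an ordinary toothpick transfer could create a difference that we would wrongly credit to incubation time alone.

**Transfers.** Our principal requirement is that every founder come from a mixed, complete colony. We will mark plates before inoculation and identify the isolated colony nearest the mark. At the assigned age, we will remove it whole, with its margin and without contacting others, and vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain. We will spread it immediately at a dilution piloted separately for each arm.

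**Primary comparison.** Every tenth passage, dilution plating will give viable cells per colony, N. Each line's fitness change will be divided by its total generations, approximately 80 × log₂N, before the arms are compared. Older colonies contain more doublings, so a steeper decline per passage would not itself demonstrate different selection.

**Remaining selection.** Mixing cannot stop faster mutants from multiplying within a colony. Beneficial mutations may be over-represented by a fifth to a third, or more under some models. For each arm, we will simulate 80 cycles of growth to N and random choice of one founder, with and without mutations affecting growth. We will compare simulated and observed mean fitness, among-line variance, and the proportion of lines exceeding the ancestor. We will report all compatible mutation rates and beneficial fractions, and obtain mutation counts by sequencing.

**Deviations.** Any line propagated from one region will be reported separately, with the region named. The effect on competitive fitness is uncertain, so we will apply no correction, and will check that line's heat and ethanol survival against the ancestor's.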